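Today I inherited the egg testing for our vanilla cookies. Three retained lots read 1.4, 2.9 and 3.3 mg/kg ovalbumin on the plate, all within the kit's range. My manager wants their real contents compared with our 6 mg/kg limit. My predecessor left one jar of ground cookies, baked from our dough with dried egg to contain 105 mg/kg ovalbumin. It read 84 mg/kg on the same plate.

The natural move is to divide everything by 0.80, which passes all three lots. But I would be assuming that a trace of egg is recovered as efficiently as a large dose. In cookies, recovery at a few mg/kg can be about half as good. My upper two lots fail below recoveries of 48% and 55%, so that possibility matters. I know of no established cause or universal factor, so I will hold the lots and measure ours.

I need a blank plus cookies at 3, 6, 12 and 30 mg/kg, with the egg premixed into flour before baking. True values will be ovalbumin added per kilogram of cooled cookies. I will extract each repeatedly beside the lots.

If recovery changes with level, I will place each lot proportionally between its neighbouring references. A reading halfway between theirs means a content halfway between theirs. Anything beneath the 3 mg/kg reference gets no extrapolated number.

For release, a lot must read below a separately made 6 mg/kg check batch by more than our measurement uncertainty.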